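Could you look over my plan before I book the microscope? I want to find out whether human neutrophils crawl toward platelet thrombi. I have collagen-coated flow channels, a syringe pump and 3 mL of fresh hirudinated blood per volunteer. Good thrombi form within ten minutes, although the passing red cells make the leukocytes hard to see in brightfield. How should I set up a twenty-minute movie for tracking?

Most people would first rinse the channel with buffer, but that slows healthy neutrophils and removes their upstream preference. So does stopping the pump. Guidance appears to require thrombi that are still growing in flowing blood.

Use fluorescence instead, adding 1 µM DiOC6 and 2 µg/mL Hoechst directly to the blood. Set the flow to Q = γwh²/6, where γ is 100 s⁻¹, w is channel width and h is height. Load thirty minutes' supply plus dead volume. Allow ten minutes for thrombi to form, then film for twenty with the blood still running.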